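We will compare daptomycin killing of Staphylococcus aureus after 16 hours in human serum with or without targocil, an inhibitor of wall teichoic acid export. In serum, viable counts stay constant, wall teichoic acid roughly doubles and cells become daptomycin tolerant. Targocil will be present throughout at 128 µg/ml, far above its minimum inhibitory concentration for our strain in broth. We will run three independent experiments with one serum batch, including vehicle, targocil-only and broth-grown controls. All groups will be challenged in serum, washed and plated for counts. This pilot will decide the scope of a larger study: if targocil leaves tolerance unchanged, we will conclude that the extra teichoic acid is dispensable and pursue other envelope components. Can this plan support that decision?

The decision rests on a null result, so I need to know what else could leave tolerance unchanged. One serum batch limits generality, but it keeps the comparison internally consistent. Challenging every group in serum equalises daptomycin binding and calcium, washing limits carryover onto plates, and the broth-grown cells will show that daptomycin kills under these conditions. The vehicle arm covers the solvent, and the targocil-only arm covers direct killing.

Next I should consider what the serum does besides inducing tolerance. It contains tens of milligrams of albumin per millilitre, and targocil is hydrophobic and poorly soluble. If 99% were bound, 128 µg/ml would leave only about 1 µg/ml free. I don't know the real fraction, so the margin over the broth MIC doesn't establish that export is blocked. Would any control reveal a failure? Targocil is mainly bacteriostatic, and these cells already hold constant counts, so the targocil-only arm should look the same whether the drug works or not. Nothing in the plan shows that the doubling of teichoic acid is prevented.

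Suppose the drug does work. It blocks TarGH after the polymer has been built on undecaprenyl phosphate, stranding precursors and tying up the carrier that peptidoglycan synthesis also needs. It can also induce cell wall stress responses and suppress autolysis. These effects could alter daptomycin killing in either direction, so targocil might remove one source of protection while supplying another. Adding it to broth-grown cells might expose this, but growth arrest would itself confound that comparison.

Unchanged tolerance could therefore mean that the extra polymer is dispensable, that it was still made, or that its loss was masked. Measuring the polymer addresses the second possibility. Blocking the first step, TarO, reduces the third because it doesn't trap the carrier, although that inhibitor could also bind serum proteins.

As it stands, the plan can't support dropping teichoic acid. I would run it with an added TarO inhibitor arm, such as tarocin A1, and measure wall-bound teichoic acid per cell at the start and at 16 hours in each serum arm. I would move to other envelope components only if tolerance persists when the increase has demonstrably been prevented, including under TarO inhibition.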